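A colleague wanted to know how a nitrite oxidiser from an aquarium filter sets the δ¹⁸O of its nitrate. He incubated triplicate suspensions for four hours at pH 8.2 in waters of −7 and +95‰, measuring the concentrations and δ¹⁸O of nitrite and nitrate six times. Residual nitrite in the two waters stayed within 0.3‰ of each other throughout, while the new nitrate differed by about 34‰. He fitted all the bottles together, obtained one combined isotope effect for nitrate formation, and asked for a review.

Data like these arise because each new nitrate inherits two oxygen atoms from nitrite and gains a third from water. Its composition is therefore δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E. The combined effect is E = ⅔εoxidation + ⅓εwater, where the two terms describe selection among nitrite molecules and incorporation of water oxygen.

A shared fit can mislead when cells also drive fast oxygen exchange between nitrite and water. The label then magnifies any error in the modelled exchange, and even E can come out differently in each water. That situation calls for about four graded waters, with bottles fitted individually before any pooling.

Here, the waters were 102‰ apart, yet the nitrite in the live suspensions differed by no more than 0.3‰. Well under one percent of its oxygen can have been replaced. The nitrate agrees, since 34‰ is just the third of 102‰ expected from one water atom. Exchange was negligible, and his joint fit is appropriate.

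The calculation needs only the usual steps.

1. Remove any starting nitrate by mass balance, using δnew = (Cδ − C₀δ₀)/(C − C₀), where C is nitrate concentration and the subscript marks the first sample.
2. Estimate εoxidation from δnitrite ≈ δnitrite,initial − εoxidation ln f, where f is the fraction of nitrite left. Allow either sign, with positive meaning normal fractionation.
3. Fit one E to all six bottles, averaging the nitrate equation over the nitrate produced, because each sample contains everything made up to that time.
4. Inspect the residuals and report E with its uncertainty, along with the temperature and pH.

I recommend accepting the pooled analysis. Nothing in these measurements calls for additional waters or a fitted biological exchange rate.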